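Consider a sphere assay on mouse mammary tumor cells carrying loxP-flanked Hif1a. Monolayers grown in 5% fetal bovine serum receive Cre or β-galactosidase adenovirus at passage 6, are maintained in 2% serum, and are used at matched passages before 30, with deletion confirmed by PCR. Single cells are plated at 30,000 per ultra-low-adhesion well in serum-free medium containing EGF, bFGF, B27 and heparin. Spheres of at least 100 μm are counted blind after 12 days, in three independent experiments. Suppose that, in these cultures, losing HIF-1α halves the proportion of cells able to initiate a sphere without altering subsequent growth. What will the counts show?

A misleading count with confirmed deletion and matched passages would most likely arise inside the well, where neither control shows whether each sphere came from one cell. Suspended cells can aggregate, and growing spheres can fuse. Assuming a six-well plate with 2–3 ml, the density is roughly 10–15 cells per microlitre, so some merging is likely.

Its effect depends on scale. A 100 μm sphere contains roughly a few hundred cells, so small initial clumps would still need substantial growth to be counted. If, for illustration, 0.5% of control cells initiate spheres, there would be 150 founders against 75 in the knockout, each spread over nearly 10 square centimetres. Most small clumps would contain no founder and few would contain two. Later fusion would remove proportionally more control spheres and narrow the gap, but erasing it would require extensive pooling or much greater crowding. That is a concern in much smaller wells or frequently disturbed plates, and a lower-density well would reveal it.

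Prolonged culture in serum could also select cells whose dependence on HIF-1α differs from that of fresh tumor cells. However, the halving is specified for these very cultures, and both arms share their handling and passage number. Culture history therefore limits extrapolation to tumors without altering the predicted count.

The size threshold would mislead if knockout spheres grew more slowly and failed to reach 100 μm by day 12. With subsequent growth unchanged, the same share of initiated spheres should pass it in both groups.

The Cre-treated cultures should therefore give about half as many spheres as the β-galactosidase controls, with broadly similar sizes. Any fusion would tend to make the reduction somewhat less than twofold, so the counts are better read as relative sphere-forming efficiency than as an exact frequency of initiating cells.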